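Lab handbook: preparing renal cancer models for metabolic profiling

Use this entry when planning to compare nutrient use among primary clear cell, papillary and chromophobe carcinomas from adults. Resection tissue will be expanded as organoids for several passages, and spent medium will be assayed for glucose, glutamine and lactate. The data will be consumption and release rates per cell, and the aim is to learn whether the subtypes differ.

Resection tissue can carry normal kidney epithelium, which will have several passages in which to multiply and contribute to your rates. Conventional rich medium risks favouring it, so the most important choice comes before plating.

1. Request a tumour-rich piece and save a portion for DNA. Confirm a mutation or copy number change in it, such as 3p loss in a clear cell case, to give you something to track.

2. Leave R-spondin1 and A83-01 out from the start. All three subtypes form organoids without them, while normal kidney organoids grow less well when either is absent. Noggin and FGF10 are also unnecessary.

3. Make up Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190, which are customary starting concentrations. Never skip EGF, as nearly every line depends on it. Without SB202190, some clear cell lines turn hollow and cystic.

4. Add 10 µM Y-27632 during digestion and through to day 7 to help dissociated cells survive. Seed 20,000 cells in each 40 µL dome, keeping Matrigel above 75%.

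5. Split 1:2 to 1:3 every two to three weeks. Allow for about a quarter of donors yielding no line, so that each subtype group ends up large enough.

6. At the second or third passage, compare the marker's level with that in the saved tissue. This is needed because the medium is not proven to prevent normal overgrowth. Record a match as "marker retained" and not as "pure", since the reference itself includes non-tumour cells.

7. If the marker is fading, suspect normal cells and withhold the culture, because it could create a false subtype difference. The first things to try are a fresh start from purer tissue or picking and genotyping single organoids. If the marker is retained, expand the line and collect its spent medium.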